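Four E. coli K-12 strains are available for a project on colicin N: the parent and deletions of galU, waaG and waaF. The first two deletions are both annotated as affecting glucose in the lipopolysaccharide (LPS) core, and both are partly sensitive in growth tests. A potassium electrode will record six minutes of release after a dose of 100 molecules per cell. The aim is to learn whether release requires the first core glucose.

An efflux trace arises from colicin molecules that meet a receptor and then form pores. Let N be the LPS molecules per cell, f the fraction carrying the sugar, and d the dose per cell. The receptors available per colicin are then fN/d.

With N near a million and d equal to 100, this is 10,000f. Even a hypothetical f of 0.01 leaves a hundredfold excess. A dependable negative control therefore needs f essentially at zero.

Deleting the transferase WaaG prevents glucose attachment, and deleting WaaF stops assembly earlier. Deleting GalU only cuts the UDP-glucose supply, which can leak. It follows that ΔgalU may respond almost normally even if glucose is essential. This explanation remains plausible until its LPS is examined.

Growth reflects hours of exposure and recovery, so it cannot certify a control for minutes of efflux. Pilot every strain on the electrode, zero traces at addition, and calculate from initial slopes:

Response = (treated mutant − untreated mutant) / (treated parent − untreated parent).

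Use at least three independent runs. Judge the glucose requirement from ΔwaaG, with ΔwaaF as the safest negative control.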